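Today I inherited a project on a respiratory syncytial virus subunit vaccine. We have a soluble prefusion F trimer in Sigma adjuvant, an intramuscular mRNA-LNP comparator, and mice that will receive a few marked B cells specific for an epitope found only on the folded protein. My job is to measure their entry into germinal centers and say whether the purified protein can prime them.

A quick thigh-only comparison could label this protein inactive when only its delivery had failed. HIV Env apex trimer in this adjuvant can prime rare cells intraperitoneally while doing almost nothing intramuscularly. I don't know whether F shares that behavior, so I need a pilot.

I'll test priming by injecting the protein intraperitoneally and counting specific donor germinal center cells in the spleen after 8 and 13 days. Extra mice will get an equal intramuscular dose, with inguinal nodes sampled, to control for route. If only the first group responds, the protein can prime.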